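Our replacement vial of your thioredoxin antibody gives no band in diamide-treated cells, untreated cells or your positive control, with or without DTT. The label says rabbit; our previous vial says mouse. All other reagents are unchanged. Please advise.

The likeliest cause is that your anti-mouse secondary does not recognise the new rabbit primary. Please switch to an anti-rabbit IgG secondary, typically at 1:5,000 to 1:10,000 for HRP, and check the new primary's recommended dilution.

You can reuse your membrane. Wash it in TBST, incubate with anti-rabbit for one hour, wash and develop. If it has been stripped, reapply the primary first. The reduced positive control should show a band near 12 kDa.

If it stays blank, spot a little primary onto nitrocellulose, block and probe with the secondary to check detection. If that works, or if you ordered the mouse antibody, send us your order number and photos of both labels so we can look into a replacement.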